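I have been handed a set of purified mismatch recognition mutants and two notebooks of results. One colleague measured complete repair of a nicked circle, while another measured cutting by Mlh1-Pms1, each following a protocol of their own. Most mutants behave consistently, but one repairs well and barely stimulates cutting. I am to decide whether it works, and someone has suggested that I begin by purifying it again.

Before spending a week on columns, I should find out whether those protocols deliver the same salt. An activation defect can be invisible at 100 mM KCl and severe at 140 mM, so both notebooks could be right. Showing that repair needs active Mlh1-Pms1 would settle nothing, because it can need the enzyme and still conceal the defect.

For each reaction stage, I will add up concentration times volume for every ingredient and divide by the total volume. Protein stocks alone may supply tens of millimolar. Next I will run both assays at 100 and 140 mM total KCl, with wild type alongside, easing the upper value down if wild type suffers. Three independent repeats will give me (mutant − background)/(wild type − background) for each condition.

What I am looking for is a reversal in both directions. Raising salt should impair the mutant's repair, and lowering it should restore cutting. The precedent is slim, so I need to see that myself. If neither outcome moves, the preparation becomes a more reasonable suspect.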